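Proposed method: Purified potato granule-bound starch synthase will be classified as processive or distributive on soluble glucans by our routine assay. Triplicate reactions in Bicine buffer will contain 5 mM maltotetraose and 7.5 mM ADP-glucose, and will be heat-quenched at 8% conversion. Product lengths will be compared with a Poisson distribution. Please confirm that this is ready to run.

Colleague's review: The classification covers all chain lengths, while the assay visits only a narrow band. Any behavior that begins beyond such a band stays invisible, however clean the data. Here few chains will exceed six units (DP6), so an enzyme that turns processive later would be filed as distributive.

Barley's enzyme gives grounds for that suspicion. It looks distributive through DP6 and accumulates DP7, then roughly triples its activity and appears processive at DP8. The switch is unexplained, so we can't assume that potato shares it or lacks it.

Please revise before running. Measure initial rates across all available lengths, using 10 mM acceptor and 1 mM ADP-glucose, and look for a jump. Pair the short acceptor with one at or beyond it, starting with DP8 to DP10, since DP7 could sit on the boundary. Follow both over time, and judge them against a distributive model using rates remeasured at subsaturating acceptor.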